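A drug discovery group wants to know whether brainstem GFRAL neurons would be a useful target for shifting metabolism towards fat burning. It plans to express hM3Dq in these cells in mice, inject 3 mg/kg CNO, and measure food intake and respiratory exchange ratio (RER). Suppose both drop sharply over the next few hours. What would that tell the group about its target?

Titrate CNO while measuring energy expenditure and body temperature before judging the target.

1. Why would the sharp drop be insufficient?

Activating GFRAL neurons with 3 mg/kg also briefly lowers expenditure and temperature. That state might itself reduce intake and RER, or it might follow from reduced eating and activity. The supposed result would not distinguish these possibilities.

2. How should the group look for a better dose?

It should compare saline with 0.03, 0.1, 0.3 and 1 mg/kg intraperitoneally, alongside its planned dose, concentrating on the first few hours. Receptor-negative littermates given identical doses will show whether CNO alone causes suppression. Although 0.03 mg/kg spares both measures with the connected BDNF neurons of the medial solitary tract nucleus, the group must check whether GFRAL neurons have any such dose.

3. What could it then conclude?

Effects remaining at normal expenditure and temperature do not require suppression, though lower RER could still reflect eating less. The group should judge the target at an effective sparing dose or, failing that, report the effects and the suppression together.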